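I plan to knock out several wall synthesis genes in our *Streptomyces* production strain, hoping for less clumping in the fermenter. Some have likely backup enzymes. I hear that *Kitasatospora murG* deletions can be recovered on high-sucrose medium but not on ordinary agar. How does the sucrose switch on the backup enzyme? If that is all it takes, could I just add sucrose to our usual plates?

In walled *K. viridifaciens*, selection yields *murG* deletions on high-sucrose L-phase medium (LPMA) and none on maltose-yeast extract medium (MYM), yet recovered mutants sporulate normally on MYM. The enzyme MglA substitutes for MurG, but osmotic induction is only a hypothesis. LPMA might instead sustain fragile cells until a compensating mutation arises. It also contains horse serum, so sucrose alone could fall short.

Your genes may behave differently. Split each transformation between your usual agar and complete LPMA, include a dispensable gene control, and take PCR-confirmed deletions from either medium forward to clumping tests.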